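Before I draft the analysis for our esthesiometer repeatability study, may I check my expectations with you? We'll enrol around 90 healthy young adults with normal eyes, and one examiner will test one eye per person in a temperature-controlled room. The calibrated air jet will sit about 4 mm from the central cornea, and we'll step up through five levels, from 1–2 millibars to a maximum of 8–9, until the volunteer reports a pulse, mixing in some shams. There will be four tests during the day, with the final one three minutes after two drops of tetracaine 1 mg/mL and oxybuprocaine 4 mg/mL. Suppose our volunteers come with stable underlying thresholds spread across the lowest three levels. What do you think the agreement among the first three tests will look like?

Let's trace what produces a reading. Air slightly deforms and cools the corneal surface, nerves fire, and the volunteer says yes. Anything that changes those nerves between tests, or supplies another reason to say yes, could affect agreement.

First, could we be injuring the surface as we go? Our maximum of 8–9 mbar is under 7 mmHg, delivered briefly and without contact, and is much gentler than a routine tonometry puff. Because we stop at the first level felt, these volunteers will rarely get beyond level three before anaesthesia. To spoil agreement, those few pulses would have to cause damage that shifts sensitivity by much of a level and lasts until the next session. That is implausible in healthy eyes, and any brief drying or cooling resolves with blinking.

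Second, could people be responding to a sound or to air on their lashes? If we imagine a cornea with no sensation, those cues could still yield repeatable answers. But a centred jet at 4 mm mainly reaches the cornea, and we have two checks. Shams reveal guessing, and responses to sound if they sound alike. The anaesthetic then removes corneal sensation while leaving hearing and lashes intact. Unchanged thresholds would point to other cues, whereas we expect a marked rise, often beyond the top level. Since the drops come last, they cannot affect the earlier tests.

So we should see good agreement among the first three tests, with most people repeating the same level, most disagreements being one step in those near a boundary, and no meaningful drift. We can report exact agreement, agreement within one level and weighted kappa, remembering that with only three occupied levels, agreement within one is easy to achieve. We should analyse the fourth test separately, recording nonresponses as above the instrument's range.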